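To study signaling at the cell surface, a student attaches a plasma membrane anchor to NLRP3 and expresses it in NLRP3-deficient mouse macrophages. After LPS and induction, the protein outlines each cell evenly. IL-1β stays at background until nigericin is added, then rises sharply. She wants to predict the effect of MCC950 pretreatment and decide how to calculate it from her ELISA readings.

Start from what produces the cytokine. Priming supplies pro-IL-1β, and active NLRP3 recruits ASC and caspase-1 to process it. MCC950 interrupts this chain by holding the NACHT domain closed, so the prediction depends on the protein's state when it meets the drug.

A fusion partner that packs NLRP3 into puncta and makes it signal unprompted can cause resistance, probably by loosening the closed state. This protein, however, is evenly distributed and silent until nigericin arrives. The anchor has relocated it without switching it on. The ordinary prediction follows: MCC950 should reduce IL-1β with increasing dose, approaching background at micromolar concentrations.

The calculation follows from the same chain. Vehicle wells show the full triggered output, and treated wells show what escapes inhibition. The percentage remaining is therefore 100 × treated/vehicle, with both readings taken from the anchored construct after nigericin. She should pretreat with 0.1–10 µM MCC950, include wells without nigericin to show background, and run unanchored NLRP3 as the usual positive control. A falling curve can be read as ordinary NLRP3 inhibition.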